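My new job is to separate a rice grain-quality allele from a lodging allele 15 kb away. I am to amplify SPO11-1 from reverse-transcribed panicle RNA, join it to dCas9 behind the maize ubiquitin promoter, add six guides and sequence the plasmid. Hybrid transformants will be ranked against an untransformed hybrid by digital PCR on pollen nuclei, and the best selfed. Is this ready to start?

Starting from RNA means that I get a single processed version of the gene. Whatever the introns contribute, whether other splice forms or proper expression, gets left behind, and sequencing will pass the clone regardless.

Does that matter for SPO11-1? It can. With this promoter, a cDNA fusion can leave sterile rice mutants sterile although the genomic version rescues them. Nobody has established why, and other labs' results are mixed. Still, I shouldn't expect extra crossovers from something that may not support ordinary meiosis. I could lose a year and decide that the linkage is unbreakable.

The ranking bothers me too. Exchanges within 15 kb are rare, and the assay can invent one to four recombinants per thousand nuclei. I would overestimate how many useful seedlings to expect.

So it isn't ready. I'll amplify SPO11-1 from genomic DNA, introns included. Before making hybrid transformants, I'll put the fusion into callus from a spo11-1 heterozygote's seeds and pick out the homozygous mutants. They should set seed while dCas9-only controls stay sterile, and an anther blot should show intact fusion. Then every pollen run will include a mixture from the two parents, whose apparent recombination rate I'll subtract from each hybrid's before choosing plants to self.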